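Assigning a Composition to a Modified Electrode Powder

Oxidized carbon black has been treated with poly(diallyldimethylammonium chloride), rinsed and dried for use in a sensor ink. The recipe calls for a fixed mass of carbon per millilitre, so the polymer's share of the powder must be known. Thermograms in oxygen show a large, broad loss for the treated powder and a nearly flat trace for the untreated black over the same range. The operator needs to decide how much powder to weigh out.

The flat reference trace belongs to carbon that has never touched the polymer. It does not establish that coated carbon survives the same heating. Oxidized nanotubes seem to burn early under polyamine coatings, inflating blank-corrected polymer estimates as much as two- or threefold. That behaviour is inferred, and needs checking for carbon black, but here it would lead you to put too much carbon in the ink.

To resolve the composition, measure nitrogen.

1. Rinse away all loose polymer and other nitrogen sources, and dry thoroughly.
2. Request replicate CHN analyses of the treated powder, the untreated oxidized black and the polymer with the same counterion.
3. Provided that the nitrogen increase is well beyond the scatter, calculate the polymer fraction as f = (N_treated − N_black)/(N_polymer − N_black). This assumes that bound and neat polymer have the same composition.
4. Divide the required carbon mass by (1 − f) to find how much powder to weigh.

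If the thermogram shows far more loss than this polymer fraction and the blank can explain, the carbon is probably burning too. Rely on TGA only if the treated powder itself shows demonstrably separate polymer and carbon steps.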